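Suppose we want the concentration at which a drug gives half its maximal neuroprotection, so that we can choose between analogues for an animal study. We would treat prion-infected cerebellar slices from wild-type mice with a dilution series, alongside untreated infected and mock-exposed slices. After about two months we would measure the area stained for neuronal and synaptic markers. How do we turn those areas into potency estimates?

Each area reflects age-matched mock staining, minus infection damage, plus rescue. Thus protection = (treated − untreated)/(mock − untreated), and without damage you divide by noise.

In RML-infected CD1 slices, prions plateau near day 77 but markers fall detectably only around day 140, probably because degeneration trails replication running at live-mouse speed. Expect two months to be too short, and check by staining two preparations on days 84, 112, 140 and 168, including a known anti-prion control. Try days 140–168 first, and fit protection against concentration only where loss and rescue are both clear.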